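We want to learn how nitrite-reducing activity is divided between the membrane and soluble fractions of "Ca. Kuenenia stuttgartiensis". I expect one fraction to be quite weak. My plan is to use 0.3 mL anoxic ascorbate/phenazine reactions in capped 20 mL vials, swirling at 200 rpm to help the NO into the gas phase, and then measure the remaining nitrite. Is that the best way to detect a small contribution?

Keep those volumes, but drop the swirling. Although generous headspace boosts nitrite reduction by Kuenenia preparations, shaking cuts it, so your weaker fraction could wrongly appear inactive.

Once you have added nitrite and capped the vials, leave them undisturbed in the dark at 30 °C for two to four hours. The assay gives measurable rates without any help from a shaker. Include protein-free vials so that you can distinguish a small enzymatic loss from background, and put both fractions and their blanks together in one stationary rack.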